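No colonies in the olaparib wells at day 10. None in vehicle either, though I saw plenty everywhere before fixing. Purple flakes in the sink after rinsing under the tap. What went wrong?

Your colonies almost certainly washed off, and those purple flakes were the stained cells. The tap stream is the likeliest culprit, possibly helped by weak fixation. This run says nothing about olaparib.

Next time, rinse gently with PBS down the well wall, fix in fresh methanol for 15 to 20 minutes, and air dry. Stain with 0.5% crystal violet for 20 to 30 minutes, then dip the plates in a tub of water and dry them upside down.

Try this on a spare plate first, checking under the microscope after each step. If colonies lift before fixation, skip the PBS or coat the wells with poly-D-lysine. If large colonies peel, fix a day or two earlier. Photograph the wells before fixing so you have a backup.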